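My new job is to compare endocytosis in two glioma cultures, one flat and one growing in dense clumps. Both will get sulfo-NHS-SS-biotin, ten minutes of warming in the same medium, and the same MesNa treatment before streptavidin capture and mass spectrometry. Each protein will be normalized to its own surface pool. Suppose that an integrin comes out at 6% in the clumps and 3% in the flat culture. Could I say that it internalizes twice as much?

I'd be comparing two small remainders, each left after removing something much larger. A slight difference in how well the removal works becomes a large relative difference in what's left, and using one recipe doesn't guarantee one efficiency.

The remainder here includes any surface integrin that MesNa fails to strip. If the clumps retained about 3% of their surface biotin and the flat cells almost none, equal uptake would give those numbers. I'd be reporting a stripping difference as biology. Normalizing to the surface pool corrects for abundance, but wouldn't fix this.

I don't know that clumps strip worse. Labs get mixed results even with HeLa, from under 0.1% to about 2% left over, and the reason is untested. So each culture needs its own never-warmed, stripped control, measured beside its ten-minute uptake.

If either residual matters, I'll mask both cultures after stripping and quenching, with free streptavidin at 25–50 µg/mL for 30 minutes while the cells are cold and intact. I'll titrate until the controls look unlabeled without losing intracellular staining in warmed cells, then wash five times before lysis. Each control goes through the same mass spectrometry workflow, and I'll claim a difference only if it survives subtraction from the individual integrin peptides.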